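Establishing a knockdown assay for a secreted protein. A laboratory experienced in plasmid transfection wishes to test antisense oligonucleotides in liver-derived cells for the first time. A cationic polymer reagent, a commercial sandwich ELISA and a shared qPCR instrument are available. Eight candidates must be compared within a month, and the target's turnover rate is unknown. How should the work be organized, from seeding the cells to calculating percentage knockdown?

Optimize delivery first, screen all eight candidates at two doses, and then confirm the best two or three by dose response and qPCR. If the oligonucleotides are not yet ordered, choose phosphorothioate gapmers, because plain DNA degrades quickly.

- In week one, establish the conditions. Seed 50,000 to 100,000 cells per well in 24-well plates, aiming for 60 to 70% confluence the next day. Test three polymer ratios with 50 nM of a validated positive control, such as a MALAT1 gapmer, since plasmid conditions may not transfer. Seek at least 70% RNA knockdown with viability above 80%, and switch to a lipid reagent if that fails. Find a supernatant dilution within the ELISA range, and check fresh medium for serum cross-reactivity.
- In week two, screen at 20 and 100 nM in triplicate. Include untreated, reagent-only, positive and two chemistry-matched non-targeting controls. Replace the medium after four to six hours, then collect and replace it at 24, 48 and 72 hours. Separate intervals stop early secretion from hiding knockdown when turnover is unknown. Spin and freeze the supernatants, assess viable cell number, and freeze lysates for one batched qPCR session.
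- In weeks three and four, test the leaders at six concentrations from about 1 to 100 nM in three independent transfections. Measure RNA against two stable reference genes, placing the amplicon outside the oligonucleotide binding site.

Convert ELISA readings to concentrations with a four-parameter fit, correct for dilution, and divide by the viable cell signal. Percentage knockdown is 100 × (1 − candidate/control), using the non-targeting control at the same dose and time on the same plate. Report the mean and spread across independent experiments.

Favor candidates that lower both RNA and protein in a dose-dependent way. If only RNA falls, extend collection to 96 hours. If non-targeting controls lower secretion by more than about 20%, reduce the dose or change the reagent before ranking anything.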